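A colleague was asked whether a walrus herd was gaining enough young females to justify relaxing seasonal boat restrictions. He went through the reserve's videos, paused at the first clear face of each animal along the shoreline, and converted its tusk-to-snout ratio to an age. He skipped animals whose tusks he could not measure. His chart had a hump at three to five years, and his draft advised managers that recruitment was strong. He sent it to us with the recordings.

The advice is premature, because his procedure could create that hump. A tusk leaning toward or away from the lens looks shorter, even in a seemingly clean profile, so adults slip into younger classes. This both enlarges the apparent pool of recruits and shrinks the adult count. We recommend the following revision, in which the second step matters most.

1. Draw animals randomly from the entire herd, since the shoreline holds a disproportionate share of dependent young.

2. Review roughly 40 seconds on each side of every selection, including those that already look fine. Watching the head move reveals tilt that a paused image conceals. Measure when the tusk is nearest to perpendicular to the camera's sight line.

3. For faces seen from the front, divide tusk length by snout width. Female classes of 2, 3, 4–5, 6–9, 10–15 and over 15 years begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27. From the side, divide by snout depth and use 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Judge calves and yearlings from body size.

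4. Restore the skipped animals, visually sorting as many as possible into 0–2, 3–5 and 6+ years. The youngest are the likeliest to have been lost.

5. Compare original and best-frame scores for a subsample. Within each original class, give the fraction altered and the mean signed difference with a bootstrap interval, then pool classes that do not hold up.

6. Recalculate the number of 3–5-year-olds per adult.

Pooling alone will not rescue the recommendation. Broad assignments seldom change overall, yet something approaching a third of apparent 3–5-year-olds could be adults. That figure is tentative and unverified against known ages, so he must remeasure instead of subtracting it. Neighboring classes also overlap naturally. Until the revision is done, managers should be told that the ratio is probably inflated and does not establish strong recruitment.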